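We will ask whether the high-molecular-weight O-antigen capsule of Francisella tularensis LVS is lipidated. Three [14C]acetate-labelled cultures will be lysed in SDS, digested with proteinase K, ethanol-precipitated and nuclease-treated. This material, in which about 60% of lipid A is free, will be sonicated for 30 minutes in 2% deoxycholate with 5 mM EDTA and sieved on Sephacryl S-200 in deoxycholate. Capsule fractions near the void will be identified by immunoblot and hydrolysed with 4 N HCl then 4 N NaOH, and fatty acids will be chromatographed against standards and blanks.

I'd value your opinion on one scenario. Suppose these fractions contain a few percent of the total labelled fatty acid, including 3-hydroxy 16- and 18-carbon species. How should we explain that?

Those 3-hydroxy acids point to lipid A or a close relative, since phospholipids and lipoprotein remnants would supply mainly nonhydroxylated chains. Your hydrolysis releases both ester- and amide-linked chains but erases their attachment, so the evidence for linkage comes from the column.

Free lipid A will survive the digestions and precipitate with the capsule, making carryover the first concern. Roughly 5% of that pool would have to reach the void to explain your signal. That would be easy in plain buffer, but sonication with EDTA and 2% deoxycholate disperses lipid A into small mixed micelles, and deoxycholate in the column prevents reaggregation. These should elute far behind the capsule, so carryover on that scale is unlikely.

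Long-chain LPS is a closer neighbour and carries the same acids. Most should also be included on S-200, although its leading edge could reach late capsule fractions. A distinct early peak of fatty acid label tracking the capsule would argue against that tail. The small share is no objection, because a very long polymer needs only one anchor.

The likeliest explanation is that the capsule carries a lipid A-like anchor, with covalent attachment strongly suggested but not yet proved. To secure it, check the pooled fractions by SDS-PAGE, autoradiography and LPS immunoblot for free lipid A and the LPS ladder. Then test whether labelled lipid becomes chloroform-extractable only after mild acid cleavage, as expected for a Kdo linkage. A fatty acid ratio differing from that of free lipid A would further support a distinct anchor.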